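An organoid researcher would naturally take brighter calcein staining to mean weaker export of the dye. But cellular enzymes must first make it fluorescent. Gut microbes may induce those enzymes, which could explain brighter organoids from tissue with more export pump.

Likewise, a microbiologist might read raised *hutA* expression as iron starvation. In *Vibrio cholerae* lacking efflux pumps, a separate stress response drives that gene. Either way, the condition under study has another possible route to the signal.

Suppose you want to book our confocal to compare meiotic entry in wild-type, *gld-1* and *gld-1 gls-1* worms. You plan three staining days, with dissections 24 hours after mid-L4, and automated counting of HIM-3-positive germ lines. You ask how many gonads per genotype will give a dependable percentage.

Your count rests on one protein in animals with altered RNA regulation, and any independent effect on a marker repeats in every replicate. HIM-3 is your calcein or *hutA*, except that it errs low. More gonads would only make a false block look more convincing.

In *gld-1 gls-1*, cells enter meiosis but HIM-3 is undetectable, and the cause is unknown. Please change the stain before choosing a sample size. Pilot about twenty gonads per genotype with anti-phospho-SUN-1, anti-REC-8 and DAPI. Count those with envelope phospho-SUN-1 beyond a boundary where nucleoplasmic REC-8 drops and crescents appear, ignoring isolated stained nuclei, which may be dividing. Base your booking on those fractions.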